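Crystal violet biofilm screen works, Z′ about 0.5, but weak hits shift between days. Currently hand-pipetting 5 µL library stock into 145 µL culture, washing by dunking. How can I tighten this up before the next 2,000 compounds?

I'd change the washing first, because dunking applies different shear every time and weak hits are the first to get lost in that noise. Aspirate with a multichannel at a fixed position against the wall, then add 200 µL PBS slowly down the side, two or three times. A plate washer on its gentlest setting is better if you can borrow one. If the biofilm is fragile, fix it at 60 °C for an hour before staining, or try peg lids if it forms mainly at the air interface.

Next, look at dosing. Your addition is 3.3% of the volume, which is enough to alter growth and biofilm if the stock is in neat DMSO. Aim for 1% or less, matched in the controls, using 1.5 µL of stronger stock if available or accepting a lower screening concentration. Making an intermediate dilution in medium and transferring 15 µL is more precise, provided the compounds stay dissolved. Otherwise, spot the 5 µL first and add culture on top for better mixing.

Day-to-day biology is the other likely contributor. Start from a fresh streak or single-use frozen aliquots, and fix the starting OD, medium batch, plate lot and incubation time. Incubate in a humid box without stacking, and fill the outer wells with medium. Stain with one batch of 0.1% crystal violet for 15 minutes, dissolve in 30% acetic acid, and dilute if readings exceed the linear range.

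Before committing, run one plate of weak hits and vehicle wells on three days, comparing both washes. Scatter within plates points to handling, while whole-plate shifts point to the culture. Include a reference inhibitor at about half-maximal effect on every plate, since Z′ only describes the extremes.

For the screen, run duplicates on separate days, normalise within each plate, and read OD600 before washing to flag growth inhibitors. Pick hits generously, at around three robust standard deviations, then confirm by dose response from fresh stock.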